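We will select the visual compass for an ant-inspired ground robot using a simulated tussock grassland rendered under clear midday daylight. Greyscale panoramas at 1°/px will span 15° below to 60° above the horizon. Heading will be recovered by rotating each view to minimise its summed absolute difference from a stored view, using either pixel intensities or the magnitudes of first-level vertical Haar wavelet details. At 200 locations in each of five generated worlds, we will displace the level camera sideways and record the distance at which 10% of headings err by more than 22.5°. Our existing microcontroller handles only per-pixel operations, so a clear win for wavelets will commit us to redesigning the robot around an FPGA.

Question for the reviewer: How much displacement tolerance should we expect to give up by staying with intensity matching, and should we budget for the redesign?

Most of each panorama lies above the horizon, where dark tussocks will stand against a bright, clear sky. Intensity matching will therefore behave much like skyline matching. That helps only if the skyline stays put, and in grassland it may not. The tallest, widest silhouettes usually belong to the closest plants, whose bearings change fastest with displacement. Bright sky gives their outlines so much weight that the search may align them at the expense of stable, distant features. Raw intensities could thus lose badly to Haar details, which are already near zero wherever the sky is smooth.

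Before paying for that difference, you need to know how much survives when intensities are also relieved of the sky. Choose a threshold from the histogram, set sky pixels to zero in the stored and current panoramas, and retain the shading within vegetation and ground. Look over the resulting images to make sure only sky was removed. All of this fits your present microcontroller.

My expectation is little or no loss with that adjustment, though I cannot put a distance on it. Run it as your main intensity method and do not budget for the redesign now. A wavelet win over raw greyscale alone would not justify new hardware.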